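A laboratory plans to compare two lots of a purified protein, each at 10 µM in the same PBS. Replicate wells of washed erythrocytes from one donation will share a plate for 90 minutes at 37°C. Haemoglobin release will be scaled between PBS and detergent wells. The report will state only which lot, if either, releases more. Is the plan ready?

Donor variation is an obvious concern, but both lots meet cells from one donation.

Less obviously, the reference may itself produce the measured outcome, which makes treatments look too mild. Washed red cells can lyse in protein-free PBS, and protein can protect them, probably by coating surfaces and membranes. A claim of no haemolysis would therefore need an inert protein as zero. But the error matters only when a conclusion depends on where zero lies. Here both readings lose the same amount and are divided by the same positive number, so their order cannot change.

The plan is ready. Keep the PBS and detergent wells, compare the lots against the scatter among replicates, and report which releases more haemoglobin, or that they cannot be distinguished.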